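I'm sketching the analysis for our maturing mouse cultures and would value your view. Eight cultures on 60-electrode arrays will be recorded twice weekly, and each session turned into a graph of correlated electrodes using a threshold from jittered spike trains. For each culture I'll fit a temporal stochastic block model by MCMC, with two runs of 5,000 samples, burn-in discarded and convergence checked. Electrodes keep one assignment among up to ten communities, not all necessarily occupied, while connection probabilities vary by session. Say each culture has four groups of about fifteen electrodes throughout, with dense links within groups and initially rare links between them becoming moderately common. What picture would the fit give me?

I'll start with how much information each graph holds. Sixty electrodes give 1,770 pairs. Four groups of fifteen put 420 of those within groups and 1,350 between them, so each within-group probability rests on 105 pairs per session and each between-group probability on 225. Treating edges as independent, I get rough uncertainties of 0.03 to 0.05, small beside a rise from, say, 0.05 to 0.35.

Could the growing cross-links wash the groups out? For that, between-group density would have to approach within-group density through most of the series. If I take 0.8 as dense, an electrode late in development links to about 11 of its 14 groupmates and about 5 of the 15 in each other group. That is still a clear contrast, and because assignments are shared across sessions, the sharper early graphs anchor them. Fixed membership also matches the cultures as described.

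I also wonder whether allowing ten communities invites spurious splitting. Dividing a homogeneous group adds several probabilities per session for little gain in likelihood, which the Bayesian fit penalises, so spare communities should stay empty or hold an occasional stray electrode. A chain could get stuck with a split or merger, but with this much signal, two runs agreeing on the partition would reassure me. I would compare which electrodes are grouped together, since the labels themselves are arbitrary.

So I expect about four occupied communities of roughly fifteen electrodes per culture, with confident assignments and the other six essentially empty. Within-community probabilities should stay high, while between-community probabilities climb from near zero to moderate values. The picture is one of persistent functional modules becoming more integrated as the cultures mature.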